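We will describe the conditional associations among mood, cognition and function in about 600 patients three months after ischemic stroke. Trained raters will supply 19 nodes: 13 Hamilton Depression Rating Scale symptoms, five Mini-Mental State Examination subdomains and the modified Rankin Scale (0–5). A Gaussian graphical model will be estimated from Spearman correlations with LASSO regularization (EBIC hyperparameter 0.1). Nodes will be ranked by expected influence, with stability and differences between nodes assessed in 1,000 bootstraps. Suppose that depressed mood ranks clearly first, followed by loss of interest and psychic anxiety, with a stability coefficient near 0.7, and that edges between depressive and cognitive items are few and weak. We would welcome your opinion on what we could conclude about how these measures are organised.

If this ranking proved misleading despite good bootstraps, I would look at node selection, since every resample inherits it. Including the Rankin score makes each edge conditional on global disability, which could remove shared variance or induce associations if symptoms jointly cause disability. To displace a clear leader, however, disability would need strong, uneven links to the mood items. It is one node among 19, and its closest ties are probably to work and activities, retardation and cognition. It also belongs in a question about function. Refitting without it is easy, but I would expect small changes.

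Bootstraps also cannot detect weak measurement. MMSE ceiling effects and limited executive coverage, together with LASSO shrinkage, could hide small cross-domain edges. They are unlikely to erase strong associations among the measured items in 600 patients, so this limits the scope of the finding without overturning it.

You can conclude that, at three months, these depressive and cognitive measures form largely separate groups with weak direct conditional links. Depressed mood is reliably the most positively connected node, followed by loss of interest and psychic anxiety, chiefly through connections within the larger depression group. That is a sound description of their organisation, although it does not establish causal drivers or treatment targets.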